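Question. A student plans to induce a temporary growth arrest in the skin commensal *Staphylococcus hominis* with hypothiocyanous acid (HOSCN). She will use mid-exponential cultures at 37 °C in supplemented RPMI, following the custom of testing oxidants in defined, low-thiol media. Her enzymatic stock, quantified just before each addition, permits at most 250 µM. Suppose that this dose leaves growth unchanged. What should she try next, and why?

Model answer. A failed synthesis is the natural first suspect, but the assay before each addition makes it unlikely.

The untested part of the design is a convention about which conditions make an agent most effective. Susceptibility belongs to an organism and its environment together. The environment can change how long the agent lasts and how well the organism copes, so removing known scavengers need not produce the most sensitive assay.

Believing RPMI to be the most favourable case, the student would see no point in trying broth. She might declare the species insensitive, or spend weeks pursuing a stronger stock, when her present one could be sufficient.

In the related *S. aureus* COL, broth is the more favourable case. About 135–250 µM HOSCN produces a reversible delay of one to two hours in LB, whereas 250 µM has little effect in RPMI with iron and glutamine. No cause has been established, and evidence from one strain justifies only a test in another species.

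She should next grow *S. hominis* in both media to an OD540 of 0.5, add either 250 µM from a single batch or an equal volume of buffer, and monitor growth for four hours. If neither is delayed, she should recheck the stock before considering true tolerance. If only the LB culture is delayed, she should titrate from 95 to 250 µM in LB, and select a dose giving a clear pause with no fall in viable counts.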